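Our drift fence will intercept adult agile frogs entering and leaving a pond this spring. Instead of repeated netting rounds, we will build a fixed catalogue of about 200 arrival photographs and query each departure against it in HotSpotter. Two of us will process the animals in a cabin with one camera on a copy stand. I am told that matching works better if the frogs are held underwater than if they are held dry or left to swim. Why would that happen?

It does work better in conditions like yours. Frogs held underwater have their true match ranked first on nearly every query. Swimming frogs miss that position about once in five queries, and carefully photographed dry frogs about 5–20% of the time.

Holding helps because it standardises posture, so the leg markings in a departure picture can be compared with those on arrival.

As for the water, uneven skin casts small shadows even out of direct light. HotSpotter often matches these on dry frogs and does not on submerged ones, and I think their removal is the likeliest reason for the improvement. Skin can also look less shiny underwater. It is possible that patterned backgrounds produce much of the dry handicap, although I would be surprised if they produced all of it.

At the fence, treat arrivals and departures identically.

1. Place a dish of clean, shallow water under the camera, with a featureless background.
2. One of you holds the ankles, keeps the back facing the lens and immerses the frog briefly, gently guiding the hind legs backwards into your agreed pose. Give this step the most care.
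3. The other takes the picture. One option is to rinse the animal first, move fingers off the pattern, block direct light and shoot perpendicular to the back without flash.
4. Process both sets alike, for example by setting exposure to suit the skin, aligning the images and including the full body and legs in the selection.
5. Run verified departures against the full arrival catalogue, with one correct image for each. The false rejection percentage is 100 × true matches ranked worse than k / true pairs queried. Use its values at k = 1, 10 and 20 to choose how far down to look.

Dry holding would serve if you were willing to examine ten to twenty candidates per departure, since the first ten include around 95% of true matches. With two people available, spare yourselves that work and hold the frogs underwater in both directions.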